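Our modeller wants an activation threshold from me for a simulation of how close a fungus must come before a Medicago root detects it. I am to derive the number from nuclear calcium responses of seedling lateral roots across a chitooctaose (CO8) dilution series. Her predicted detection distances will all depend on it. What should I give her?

She could mistake my number for a sustained concentration, when roughly half the CO8 vanishes from around these roots in 10 minutes. I'll run two series with matched solvent: one in 0.1% DMSO, and one with 1 mM acetazolamide from 30 minutes before dosing until imaging ends. The drug slows the loss and lowers the dose needed, though perhaps partly by sensitising the root, so it gives no true threshold. I'll send both values as starting doses, mark the DMSO one as the natural response, and ask her to simulate each.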